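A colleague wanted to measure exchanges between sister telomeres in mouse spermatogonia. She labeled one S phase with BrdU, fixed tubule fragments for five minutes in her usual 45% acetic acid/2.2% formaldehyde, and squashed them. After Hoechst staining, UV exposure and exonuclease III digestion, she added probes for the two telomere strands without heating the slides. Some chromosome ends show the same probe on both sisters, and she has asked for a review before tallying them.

Those ends cannot yet be called exchanges. Five minutes in 45% acetic acid can damage DNA enough for probes to bind without BrdU, most likely by giving the exonuclease entry to the parental strand too. She should prepare fresh tubules in 13% acetic acid/4% formaldehyde for 4–5 minutes and take tissue from an unlabeled mouse through every step alongside them. That control must show virtually nothing before she counts. Because 13% is a working value from flies, any remaining control signal should prompt her to try less acid.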